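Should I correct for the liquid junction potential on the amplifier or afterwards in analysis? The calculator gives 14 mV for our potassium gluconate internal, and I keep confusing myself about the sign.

I'd correct afterwards in analysis. The raw data then stay on one convention, and you can revise the value later.

For potassium gluconate, subtract it: the true membrane potential is the recorded value minus 14 mV. A resting potential that reads −60 mV is really −74 mV, and to hold a cell at a true −70 mV, you command −56 mV. This applies in both current and voltage clamp. Absolute voltages such as threshold and reversal potential shift, while differences such as spike amplitude don't.

The sign comes from zeroing in the bath. Gluconate diffuses more slowly than potassium, leaving the pipette solution 14 mV negative to the bath. You null that offset, then the junction disappears in whole-cell mode while your compensation remains.

Correcting on the amplifier is reasonable if you want true voltages on screen or your lab already does it. In that case, adjust the pipette offset in the bath so that it reads −14 mV at zero current, and apply nothing afterwards.

The easiest mistake is correcting twice, so note the convention with each recording and state it in your methods.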